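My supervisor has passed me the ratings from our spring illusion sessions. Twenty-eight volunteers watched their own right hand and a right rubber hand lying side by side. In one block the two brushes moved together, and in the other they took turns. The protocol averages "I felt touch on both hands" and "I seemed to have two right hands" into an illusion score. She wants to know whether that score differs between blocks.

Is there any reason to distrust the average? It causes trouble when the comparison is with a wrong-sided rubber hand, because touch on both hands can stay strong while ownership falls, diluting the difference. Here, though, the rubber hand was a right hand throughout, and only timing changed. Asynchronous brushing should lower both ratings, so both items carry the effect.

I'll follow the protocol: average the two items within each block, compare blocks with a paired t-test, and send her the mean difference with its confidence interval.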